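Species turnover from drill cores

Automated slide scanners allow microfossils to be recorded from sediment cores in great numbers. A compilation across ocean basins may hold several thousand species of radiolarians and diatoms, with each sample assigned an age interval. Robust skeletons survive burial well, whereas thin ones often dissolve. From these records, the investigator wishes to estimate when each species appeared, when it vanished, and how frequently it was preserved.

At this scale, use PyRate's Gibbs sampler and omit -mG, the option for Gamma-distributed preservation among lineages. Although dissolution makes that option attractive, the combination can leave chains stable at very different preservation rates, probably through poor mixing. A flat trace describes only the region visited, so one run proves little. Run ten age-randomised replicates and compare their rates in each time bin before pooling. With -mG omitted, Gibbs estimates closely match those of the slower Metropolis-Hastings sampler. Verify this on a subset, and acknowledge that differences among species remain unmodelled.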